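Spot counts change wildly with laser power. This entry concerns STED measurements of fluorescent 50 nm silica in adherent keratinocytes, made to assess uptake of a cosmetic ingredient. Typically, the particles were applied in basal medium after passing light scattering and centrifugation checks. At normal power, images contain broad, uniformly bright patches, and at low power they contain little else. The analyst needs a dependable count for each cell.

**Likely cause.** Silica applied without serum can agglomerate on membranes and cling to glass through washing. Suspension checks miss this because it happens at surfaces. The micrometre-sized deposits saturate the detector, and watershed finds no intensity minima inside them. Lower power hides single particles, so adjusting the microscope will not rescue these slides.

**Remedy.** Repeat the exposure with serum, whose proteins probably stabilise the particles and reduce sticking.

1. Calculate the mass concentration as C = Nρπd³/6, taking d from electron microscopy and ρ as 1.8 g/cm³. A starting N of 9 × 10¹⁰ particles/mL requires about 11 µg/mL at 50 nm.
2. Prepare this freshly from aqueous stock in medium containing 10% fetal bovine serum.
3. Exchange the growth medium for 1 mL per well of a 12-well plate. After 5 hours in the CO₂ incubator at 37 °C, wash twice and fix.
4. Inspect a test coverslip. The fault is cleared when cells show distinct spots and no large deposits. If deposits remain, use fewer particles, since concentrated silica can agglomerate even in serum. Verify intact membranes with a lactate dehydrogenase assay.
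5. Collect particle and membrane channels through entire cells, with about 30 nm pixels and 130 nm spacing. Run deconvolution, Otsu thresholding and watershed, accepting only objects completely enclosed by the filled membrane outline.
6. State object counts first. For agglomerates of width w, add a particle range from the chain, sheet and sphere estimates, w/d, 0.91(w/d)² and 0.74(w/d)³. Blur and bleaching make these approximate.

**Limits.** The settings come from narrow experience with lung epithelial cells, so step 4 is essential. Serum can also change keratinocyte differentiation, and the counts describe only that condition. If your question demands serum-free exposure, uptake may be higher, large doses of small particles can injure membranes, and you may have to settle for qualitative confocal images.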